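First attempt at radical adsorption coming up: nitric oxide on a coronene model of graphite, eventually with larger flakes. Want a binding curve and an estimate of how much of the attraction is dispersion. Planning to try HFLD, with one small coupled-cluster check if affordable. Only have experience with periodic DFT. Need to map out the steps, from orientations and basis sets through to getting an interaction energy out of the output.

I'd start with NO on benzene, where counterpoise-corrected CCSD(T)/aug-cc-pVTZ is feasible, and compare HFLD in the same basis. Expect weak binding, a few kcal/mol at most, so small errors matter.

For coronene, I'll optimize the monomers with dispersion-corrected DFT and freeze them. Then I'll try parallel, N-down and O-down orientations over central hollow, bridge and top sites, scanning the best from 2.8 to 6 Å, with 0.1 Å steps near the minimum.

In ORCA, HFLD needs two defined fragments and a neutral doublet overall. I'll use TightSCF, def2-TZVPD and matching auxiliary sets, checking tighter PNO settings and a larger basis at the minimum. NO's two π* orbitals are the main trap, so I'll test both occupations, carry orbitals along the scan, and check that the spin stays on NO.

Unlike plane waves, Gaussian bases need counterpoise correction. The interaction energy is the complex's reference energy minus both monomer reference energies calculated with ghost atoms, plus the dispersion from the local energy decomposition. All three reference energies must be of the same type, and UHF is a sensible default, since only the dispersion step needs the quasi-restricted orbitals. If ⟨S²⟩ for NO or the complex is roughly 0.2 or more above the ideal 0.75, I'll also compare ROHF and quasi-restricted totals, because spin contamination can spoil the UHF value. Dispersion will probably exceed the net binding, so I'll report both in kcal/mol.

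If the benzene check fails, I'll use DLPNO-CCSD(T1) near the minimum. Circumcoronene then tests size convergence, with periodic DFT estimating the remaining step to graphite.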